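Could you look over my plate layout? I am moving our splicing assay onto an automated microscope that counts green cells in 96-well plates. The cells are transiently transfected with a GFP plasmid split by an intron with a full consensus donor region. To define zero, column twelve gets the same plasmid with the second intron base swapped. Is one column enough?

Your zero control retains consensus flanks, so expect plenty of green cells in column twelve. Those flanks probably keep U1 pairing despite either single donor substitution, and abundant plasmid lets imperfect splicing cross a detection threshold, whichever instrument does the counting.

Rebuild the control with both donor bases changed, because switching off takes two hits. One donor base plus a flank is the alternative. Evidence across introns is thin, so first image it beside parent and untransfected wells, using a transfection marker. Accept it if counts and intensity match background.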